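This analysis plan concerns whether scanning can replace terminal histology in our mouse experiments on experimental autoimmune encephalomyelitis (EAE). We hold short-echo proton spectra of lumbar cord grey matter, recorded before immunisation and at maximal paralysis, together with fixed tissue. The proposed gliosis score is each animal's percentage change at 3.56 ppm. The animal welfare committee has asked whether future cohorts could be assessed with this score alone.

In mouse lumbar grey matter, glycine overlaps myo-inositol at 3.56 ppm and appears to be the larger contributor. A rise during EAE is thus more plausibly glycine, and the score cannot establish gliosis.

Every fit will include both compounds in a basis matched to our sequence and extend to 4.2 ppm. Myo-inositol may prove unmeasurable, so we will call its change undetermined if most Cramér-Rao bounds exceed about 15%. As the assignment is provisional, we will check that the signal persists at a 30 ms echo time. Glial staining will remain our endpoint.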